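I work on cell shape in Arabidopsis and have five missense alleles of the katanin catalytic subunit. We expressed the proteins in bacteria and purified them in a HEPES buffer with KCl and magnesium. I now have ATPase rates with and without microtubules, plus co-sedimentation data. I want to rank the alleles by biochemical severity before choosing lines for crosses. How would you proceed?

Rates and binding measured on a purified AAA-ATPase can reflect the nucleotide present during isolation as well as the mutation. Brief contact with ATP in the assay may leave that history intact, so your ranking could exaggerate some defects and miss others. This is known from just one enzyme, so first check wild-type katanin and one allele as follows, then extend to all five.

Make two preparations from each culture, separating the cells before lysis. Add 1 mM ADP to every buffer for one, including gel filtration, and no nucleotide for the other. Leave the remaining ingredients unchanged.

Track yields by Bradford to avoid ADP's ultraviolet absorbance. Free ADP entering an assay is 1 mM divided by the dilution factor, and every tube should be adjusted to the same level. Determine basal activity, maximal microtubule-stimulated activity and their ratio, and repeat co-sedimentation under identical nucleotide conditions.

Build two rankings from independent preparations, each relative to the corresponding wild type. Favour alleles that are defective in both. Where rankings disagree, report both and consult the plant phenotypes, since neither preparation is automatically the physiological one.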